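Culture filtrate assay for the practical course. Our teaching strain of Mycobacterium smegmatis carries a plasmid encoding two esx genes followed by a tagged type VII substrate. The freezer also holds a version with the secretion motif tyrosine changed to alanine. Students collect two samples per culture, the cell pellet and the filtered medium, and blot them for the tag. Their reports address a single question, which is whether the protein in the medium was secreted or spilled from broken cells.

Use the stocked motif mutant. An esx pair deletion is preferred when a construct like this is assayed by detergent extraction, because a motif mutant can remain extractable after release has stopped. This exercise measures only release, so that concern does not apply.

1. Grow both strains to the same density and harvest before stationary phase, because ageing cultures tend to lyse more.
2. Pellet the cells and filter the medium before concentrating it, so that stray bacteria do not contribute signal.
3. Load matching culture equivalents for the two strains, so that their bands can be compared directly.
4. Confirm that the mutant pellet contains the tag, since an empty filtrate means little if the protein was never made. Extra accumulation is unnecessary, as blocked substrates often fail to build up.
5. Probe a cytoplasmic marker such as RNA polymerase, because its presence in the medium reveals breakage.
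6. Report motif-dependent secretion into the medium if only the wild-type filtrate contains the tag and both filtrates lack the cytoplasmic marker.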